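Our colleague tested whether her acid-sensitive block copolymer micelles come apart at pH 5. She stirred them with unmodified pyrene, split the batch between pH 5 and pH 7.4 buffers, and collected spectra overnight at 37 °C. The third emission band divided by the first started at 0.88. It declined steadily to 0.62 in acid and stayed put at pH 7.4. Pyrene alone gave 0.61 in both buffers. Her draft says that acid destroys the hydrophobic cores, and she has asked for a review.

Her interpretation is sound. The direction of this ratio needs rethinking when the dye is a covalent end group in poly(ester amide) particles. There, the intact material can already look aqueous, and hydrolysis produces a rise that may partly reverse. She used unmodified pyrene, which partitioned into the micelles and gave a starting value well above the buffer reading. It had a nonpolar environment to lose, so the conventional reading applies.

Her controls also answer the obvious questions. The stable sample at pH 7.4 argues against drift during incubation, while the matching buffer values show that acidity itself does not move the ratio.

She should plot I_III/I_I against time for both conditions, mark the pyrene-only level, and quote the time at which the acid curve crosses the midpoint of its decline, about 0.75. Independent preparations will supply the uncertainty. The statement about losing hydrophobic cores can stand. If she also wants to say that the chains disperse completely, she should add light scattering, because swollen, hydrated assemblies can expose pyrene to water too.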